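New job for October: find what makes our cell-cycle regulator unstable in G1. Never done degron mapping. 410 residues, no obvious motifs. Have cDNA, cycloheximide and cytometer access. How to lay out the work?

I'd map it with a fluorescent stability reporter, keeping cycloheximide for confirmation.

1. Express a GFP fusion with mCherry from the same transcript, ideally stably. Try tagging each end, since tags can mask terminal degrons.
2. Gate by Hoechst staining and confirm that GFP/mCherry drops in G1. Check rescue with 10 µM MG132 for four hours.
3. Test about seven 100-residue fragments overlapping by half, adjusting boundaries around AlphaFold domains. If none is unstable, make deletions in the full-length protein. A stabilising deletion may just disturb a neighbouring degron or its spacing, so tile it and its flanks with small deletions, then check hits with same-length replacements.
4. Scan the smallest unstable fragment with five-residue alanine blocks.
5. Confirm hits in the full-length protein by a four-hour chase in G1-synchronised cells, using 50 to 100 µg/ml cycloheximide.

Try Cdh1 knockdown early, because APC/C is the leading suspect in G1 and its degrons are often noncanonical.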